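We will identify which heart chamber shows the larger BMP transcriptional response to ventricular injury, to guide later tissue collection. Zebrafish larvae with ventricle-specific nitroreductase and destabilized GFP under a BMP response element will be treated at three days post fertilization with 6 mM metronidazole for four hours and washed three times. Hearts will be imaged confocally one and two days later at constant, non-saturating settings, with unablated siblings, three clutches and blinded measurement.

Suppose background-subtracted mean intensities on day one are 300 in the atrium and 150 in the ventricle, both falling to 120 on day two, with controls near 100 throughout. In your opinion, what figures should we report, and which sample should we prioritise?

Let's put the numbers against the controls. On day one the atrium is 200 units above baseline and the ventricle is 50 above, while on day two both are 20 above. Now suppose we collect the atrium and later discover that we chose badly. What could our unablated siblings have missed?

One candidate is the reporter, since GFP must be made, mature and decay. However, transcription is the response we want, and destabilized GFP follows it with a lag of roughly hours, against a sampling interval of a day. For turnover alone to explain the ranking, injury would have to make GFP last about twice as long in the atrium as in the ventricle. We have little reason to expect that, and the fall by day two shows that the atrial signal clears.

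Another candidate is the ablation itself, because dead ventricular cells could dilute the mean. If half the measured area were dark, the remainder could be at 300 and still average 150. That much cell death is possible, although the injured ventricle also shrinks and sheds dead cells, and its endocardium is not targeted, so dark area won't simply equal the fraction killed. We can look for bright surviving patches in the existing stacks. They would matter for a claim about individual cardiomyocytes, but we are choosing a whole chamber to collect, and a depleted ventricle would still offer less responding tissue.

We should therefore report day-one reporter intensities of about 3.0 times control in the atrium and 1.5 times in the ventricle, which are increases of 200% and 50%. Both fall to about 1.2 times control on day two. We should prioritise the atrium one day after treatment, with matched control atria, as it has the largest chamber-level response among the times sampled.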